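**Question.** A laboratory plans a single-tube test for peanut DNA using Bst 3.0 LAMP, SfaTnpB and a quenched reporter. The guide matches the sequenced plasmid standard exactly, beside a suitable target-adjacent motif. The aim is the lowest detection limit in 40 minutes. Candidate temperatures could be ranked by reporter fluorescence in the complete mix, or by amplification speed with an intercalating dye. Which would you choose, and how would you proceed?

**Model answer.** Poor target recognition is the obvious worry, but the sequence match and motif answer it.

The real distinction is that one method measures an intermediate and the other the final output. An intermediate is a poor proxy when the next stage has gain of its own: a small quantity is sufficient, and conditions that maximise it may shut that stage down.

Amplicon is the intermediate here, and repeated cutting by SfaTnpB supplies the gain. The dye would favour 54–65 °C, where DNA accumulates but reporter signal disappears, perhaps from heat inactivation or from too much amplicon. The laboratory would select an assay that misses peanut.

Reporter fluorescence is therefore the right criterion. Detection takes less amplicon than a gel can reveal, so the optimum can fall below LAMP's normal range and below temperatures that the nuclease withstands alone. Test 42, 44, 46, 48, 50, 52 and 54 °C with about 1,000 copies and no-template controls. Add primers and polymerase to cleavage reactions on heat-inactivated amplicon, and reduce whichever inhibits. Finally, repeat the cooler temperatures down to a few copies per microlitre, choosing the most sensitive with negative controls. About 48 °C is likely.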